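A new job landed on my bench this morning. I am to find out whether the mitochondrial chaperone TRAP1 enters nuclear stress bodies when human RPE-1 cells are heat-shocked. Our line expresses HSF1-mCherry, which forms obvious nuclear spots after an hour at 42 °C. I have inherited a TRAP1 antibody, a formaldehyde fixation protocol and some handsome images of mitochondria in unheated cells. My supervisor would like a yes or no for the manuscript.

A yes would be straightforward, because spots that stain and lose their signal on TRAP1 knockdown would need no further detectability test. A no is harder. Empty bodies look just like bodies full of TRAP1 that my antibody cannot see.

Those mitochondrial images cannot separate the two, and even nucleoplasmic staining would say nothing about the inside of a body. Could I stain the mCherry tag? That would address entry, but TRAP1 might be masked while mCherry is exposed. The useful test is my own antibody facing TRAP1 whose position I can see independently.

**Construct.** I'll replace TRAP1's mitochondrial import signal with GFP, checking that the immunogen region survives and that the product reaches the nucleus.

**Samples.** The very first heat shock will include fusion-only cells and fusion plus HSF1-mCherry, as well as the experimental cells and routine controls. The TRAP1 antibody and staining procedure stay identical, with far-red detection for everything.

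**Imaging.** I'll draw regions around green spots and in neighbouring nucleoplasm. After background subtraction, spot intensity over nucleoplasmic intensity gives one enrichment value for GFP and another for the antibody. Fusion outside the spots must stain in those same cells, or I may simply have made an unrecognisable construct. I want low expressers too, and endogenous TRAP1 gets its own exposure.

**Decision.** Matching enrichment in stress bodies would let me report an endogenous negative as "no detectable enrichment". Green spots with flat antibody signal would force "undetermined". My options then would be retesting with other fixation, detergent or antibodies, or making a knock-in tag, none of them an assured cure. A fusion that stays out of the bodies would validate nothing.

This blind spot is only sparsely documented, so I won't presume our antibody has it. Nor will I present green stress bodies as evidence that native TRAP1 goes there or binds HSF1.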